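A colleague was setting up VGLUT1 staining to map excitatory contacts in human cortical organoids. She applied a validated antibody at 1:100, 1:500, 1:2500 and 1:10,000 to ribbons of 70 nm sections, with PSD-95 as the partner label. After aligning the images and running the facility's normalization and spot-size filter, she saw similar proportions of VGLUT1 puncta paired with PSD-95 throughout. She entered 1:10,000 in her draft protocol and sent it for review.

The similar proportions do not yet justify 1:10,000. The draft assumes that an overly weak stain would announce itself by sinking into background. With this kind of detection, however, paired and unpaired puncta can vanish at about the same rate. Across a hundredfold dilution, the proportion may barely move although only a half to an eighth as many synapses are found. The missing measurement is synapse density, and her existing images can supply it.

1. Use at least three aligned, co-labeled consecutive sections per dilution, and confirm that the PSD-95 reference is validated.
2. Transform each channel using p = Φ((intensity − mean)/SD). The mean and SD come from that channel's own image, and Φ is the standard normal cumulative distribution.
3. Multiply probabilities over 0.2 × 0.2 µm and require signal in two adjacent sections. Reserve single-section detection for sparse targets or poor alignment, since it can blur comparisons.
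4. Combine VGLUT1 and PSD-95 probabilities within 0.6 µm, because they lie on opposite sides of the cleft. Begin with a threshold of 0.9, examine a small area, and then hold the threshold constant.
5. Divide detected synapses by tissue volume for density, and by VGLUT1 puncta for synaptic fraction.
6. Look for highly variable punctum volumes, which suggest clumping, and fractions above one, which indicate split puncta.
7. Adopt a dilution that maintains density, giving some up only for a large improvement in fraction. If density holds at 1:10,000, her choice stands.
8. If she later compares VGLUT1 antibodies, rank them chiefly by fraction and settle ties by density. Even a high fraction cannot exclude cross-reactivity.

The expected dilution pattern has only modest support, all from mouse cortex, and rodent density benchmarks may not suit organoids. She should repeat the chosen dilution alongside a stronger one on neighboring ribbons before finalizing the protocol.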